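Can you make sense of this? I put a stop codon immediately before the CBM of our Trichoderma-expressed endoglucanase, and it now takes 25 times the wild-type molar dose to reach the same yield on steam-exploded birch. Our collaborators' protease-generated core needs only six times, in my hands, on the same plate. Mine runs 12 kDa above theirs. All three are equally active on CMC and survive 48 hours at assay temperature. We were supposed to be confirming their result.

You probably made a different molecule. Stopping just before the CBM retains the O-glycosylated linker, which proteolysis usually removes and which could account for 12 kDa. Your CMC and stability results argue against a damaged catalytic domain, leaving two main explanations.

1. The retained linker hurts performance on biomass, possibly by holding the enzyme on lignin. Some linkers are neutral or helpful, so test yours. Compare both cores on Avicel and on birch preblocked for an hour with 2 to 5 mg/mL BSA. If the gap shrinks in both, lignin binding is likely.
2. Their core contains intact enzyme. Roughly 13% carryover would turn a 25-fold penalty into sixfold, assuming additive activities. That should show on a heavily loaded gel, and a cold passage over Avicel should deplete it.

Run that gel first, then digest your protein by their protocol, repurify it and assay it beside a mock digest. Yours cannot contain CBM-bearing product from your construct, so reaching their size and sixfold dose would implicate the linker directly. In that case, move your stop to a few residues beyond the catalytic domain's last helix or strand, since a tight cut may cost stability. If the size gap persists, try Endo H on both to check for different N-glycosylation, then use mass spectrometry to find their cleavage site and match it.

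You have already confirmed that losing the CBM hurts on birch. Report the size of the effect separately for each construct. If the linker is responsible, lead with sixfold as the benefit of CBM plus linker, and attribute the remaining roughly fourfold to the leftover linker.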